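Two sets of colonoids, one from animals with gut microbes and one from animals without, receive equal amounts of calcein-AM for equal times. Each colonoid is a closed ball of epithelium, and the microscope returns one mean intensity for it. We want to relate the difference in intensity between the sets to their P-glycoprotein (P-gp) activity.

Give hydrolysis its own rate constant, h, because colonization can strongly induce carboxylesterases as well as P-gp. Entering dye is cleaved (h), pumped out (p), or lost passively (d), so brightness follows h/(h + p + d). Hence brightness rises whenever h grows proportionally more than p + d, even if p increases. Apical-in geometry further keeps pumped dye within the image. Intensity thus cannot reveal which way p moved.

This model is unvalidated, so check hydrolysis in lysates. To eliminate h, compare tariquidar-sensitive, bidirectional monolayer transport of digoxin, which needs no activating enzyme.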